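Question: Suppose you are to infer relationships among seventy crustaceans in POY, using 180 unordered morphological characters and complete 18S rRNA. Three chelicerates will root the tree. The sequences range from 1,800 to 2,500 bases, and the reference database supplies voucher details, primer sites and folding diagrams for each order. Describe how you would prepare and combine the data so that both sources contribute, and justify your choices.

Model answer: Because lengths differ, the correspondence between observations must itself be inferred. If such correspondences are chosen while a hypothesis is being fitted, other evidence for that hypothesis influences them, and disagreement can be rearranged away.

Direct optimization of whole fragments permits exactly this. Bases can be matched in whatever way makes the morphological tree cheap, even with equal costs. The result would lean toward morphology, and a well-supported molecular clade could disappear unnoticed.

I would therefore fix the homologies that secondary structure establishes and optimize only the remainder. I would align to the folding diagrams within orders and then across them, confirming stems by substitutions that preserve pairing. Regions that align confidently in all taxa would be loaded as prealigned, with equal costs and gaps as a fifth state.

Each ambiguous region would become a separate unaligned fragment, with a variable stem tip joined to its terminal loop because bases may move between them. Insertions in different helices would never share a fragment. Presence or absence of a helix would count as one character, and nucleotides of novel helices without counterparts would be excluded. Finally, I would add morphology at weight one and search everything together.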